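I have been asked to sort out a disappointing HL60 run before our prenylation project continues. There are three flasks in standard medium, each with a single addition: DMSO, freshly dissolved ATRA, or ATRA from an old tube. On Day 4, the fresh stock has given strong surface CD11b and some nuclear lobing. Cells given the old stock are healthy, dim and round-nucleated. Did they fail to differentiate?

First I check what the cells were exposed to, since that determines whether I can trust the staining. Sustained L-778,123 treatment can hold down both surface CD11b and lobulation while differentiation continues. With that drug present, I would decide from granulocytic mRNAs and confirm by washing it out at 24 hours.

These flasks received only ATRA or solvent, so that concern does not apply. I will compare live-cell CD11b and nuclear counts with the two controls as usual, report poor differentiation with the old stock, and discard the tube.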